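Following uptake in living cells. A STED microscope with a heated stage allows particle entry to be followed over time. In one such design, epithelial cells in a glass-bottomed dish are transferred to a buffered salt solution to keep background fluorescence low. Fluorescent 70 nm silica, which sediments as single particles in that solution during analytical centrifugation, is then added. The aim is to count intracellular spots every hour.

The salt solution contains no serum. Silica that sediments singly can then still form micrometre-sized agglomerates on cell surfaces. Their brightness saturates the detector, segmentation cannot divide them, and weaker excitation makes lone particles disappear. Dilute the stock freshly into imaging medium containing 10% serum, whose proteins probably coat the particles and reduce sticking. Since experience is confined to fixed cells at one time point, image a trial dish at the longest exposure. Accept the conditions only if spots remain separate, and otherwise reduce the dose. The resulting curve describes uptake with serum.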